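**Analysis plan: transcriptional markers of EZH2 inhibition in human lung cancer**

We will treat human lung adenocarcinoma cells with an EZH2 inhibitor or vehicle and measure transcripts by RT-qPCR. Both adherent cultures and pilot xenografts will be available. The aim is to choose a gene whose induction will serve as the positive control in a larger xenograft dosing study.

Cultures alone will not decide the choice. In KRAS G12D, Trp53-null mouse lung adenocarcinoma, Ezh2 deletion induces Hox genes only in monolayers, whereas Foxp2 also rises in tumoroids and tumors. Whether formats agree for inhibitor-treated human cells is unsettled.

We will therefore assay several HOX genes and FOXP2, comparing drug with vehicle within cultures and within freshly sorted xenograft cells. FOXP2 is the likeliest to respond in both, because EZH2 inhibition raises its mRNA in human lung cancer lines. We will adopt a gene that rises in both, giving FOXP2 first preference.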